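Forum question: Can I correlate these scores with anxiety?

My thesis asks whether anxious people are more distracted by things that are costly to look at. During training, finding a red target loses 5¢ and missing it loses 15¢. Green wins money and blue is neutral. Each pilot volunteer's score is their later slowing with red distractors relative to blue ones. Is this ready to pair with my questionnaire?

Best answer: Penalizing misses more heavily is the usual way to sustain effort, but finding red then saves 10¢, so your score could reflect reward learning.

Make mistakes and timeouts worth nothing throughout. Correct red responses should lose 10¢ on 80% of trials and win 10¢ otherwise, with green reversed and blue unpaid. Say only that money can be won or lost, and most people will keep trying. Even out successes by always showing whichever color has the fewest. Before correlating anything, check for intentional skipping by comparing scores between volunteers who afterward attribute payment to color and those who don't.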